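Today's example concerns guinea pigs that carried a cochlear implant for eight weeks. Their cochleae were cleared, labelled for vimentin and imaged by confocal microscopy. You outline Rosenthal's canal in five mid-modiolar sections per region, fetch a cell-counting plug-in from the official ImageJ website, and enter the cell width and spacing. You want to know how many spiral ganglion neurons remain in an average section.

The download site is what would catch an experienced eye. The ITCN counter offered there reportedly has no threshold control and operates at 0.0, probably accepting faint specks as cells. Expect around sixteen detections for every ten neurons you would count yourself, even with sensible size settings.

So get the UC Santa Barbara version and enter a threshold of 0.1. If recounting is impossible, take 0.63 times your existing whole-cochlea average. This shortcut rests on slender evidence, so test it by counting some of the same outlines blind, covering every turn.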